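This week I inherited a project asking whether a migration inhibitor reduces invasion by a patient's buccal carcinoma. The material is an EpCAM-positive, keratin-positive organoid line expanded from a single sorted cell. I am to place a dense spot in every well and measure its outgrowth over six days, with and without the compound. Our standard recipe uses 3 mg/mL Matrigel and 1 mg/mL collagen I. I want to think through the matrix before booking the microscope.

My one question is whether anything in these wells is likely to pull the gel apart. That is a real risk when a fresh tumour culture brings its own fibroblasts, since a dense patch of them can contract collagen and ruin the matrix in five days or so. For such material I would choose plain Matrigel and encourage invasion with endothelial and fibroblast-conditioned media.

This line, however, descends from one epithelial cell. No stromal population came with it, and I am adding none. The standard recipe is appropriate, and the collagen gives the cells fibres to migrate along.

I will neutralise the collagen, mix it with Matrigel on ice, and seed equal cell numbers in every spot. Once the gels have set at 37°C, I will add our usual organoid medium containing either inhibitor or matched vehicle. I will image at the start and daily through day six, then compare baseline-normalised area and outline irregularity across independent platings. A parallel viability assay will help me distinguish reduced invasion from simple toxicity.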